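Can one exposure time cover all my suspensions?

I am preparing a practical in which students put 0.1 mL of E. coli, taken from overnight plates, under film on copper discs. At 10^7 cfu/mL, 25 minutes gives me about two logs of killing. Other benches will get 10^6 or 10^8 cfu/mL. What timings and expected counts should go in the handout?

The proportion of E. coli surviving on wet copper metal seems to change little from 10^5 to 10^9 cfu/mL, despite the protection that copper-binding arithmetic predicts. Give everyone 25 minutes. Multiply density by volume by the surviving fraction, here 0.01, to get 1,000, 10,000 and 100,000 survivors in ascending order.

Be strict about timing and supply only plate-grown cells, since broth cultures withstand copper better. Those factors outweigh density. This rule has modest support and not every lab agrees, so rehearse all three suspensions together before printing.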